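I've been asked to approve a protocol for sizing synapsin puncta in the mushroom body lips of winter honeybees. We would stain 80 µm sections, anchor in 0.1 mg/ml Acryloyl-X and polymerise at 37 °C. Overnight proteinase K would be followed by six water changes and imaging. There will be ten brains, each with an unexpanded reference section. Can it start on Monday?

I notice that nobody tries to label anything once the sample has been broken down. But recognising a molecule may take just one sturdy corner of it. Collagen IV still shows strongly in mass spectra after a collagen-cutting enzyme, probably because its ends escape cleavage.

Our equivalent might be short epitopes, or scraps of primary antibody, fixed to the gel. If I ignore them, we'll be measuring weakened, diluted fluorescence. The smallest puncta could vanish, pushing our average size upwards.

I shouldn't assume that proteinase K leaves nothing to bind. In honeybee brain, repeating both antibodies afterwards can improve signal substantially, though I have no figure for the gain. We can start on Monday, with at least four days added. After digestion I'll wash in PBS, give anti-synapsin at 1:50 for two days at 4 °C, wash, and give secondary at 1:250 for the same time in the cold. The water changes will wait until that second round is washed out.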